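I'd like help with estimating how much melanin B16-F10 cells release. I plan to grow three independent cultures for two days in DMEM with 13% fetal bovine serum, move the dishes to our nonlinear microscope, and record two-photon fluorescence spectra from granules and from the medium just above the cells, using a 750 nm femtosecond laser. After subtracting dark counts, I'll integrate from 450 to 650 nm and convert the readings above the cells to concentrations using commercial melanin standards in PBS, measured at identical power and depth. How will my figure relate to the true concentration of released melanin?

Your standards are in PBS, but your samples are in DMEM with 13% serum, which fluoresces without any melanin. Two-photon excitation at 750 nm excites riboflavin in the medium and fluorescent compounds carried by serum, and their emission falls within your 450 to 650 nm window. Subtracting dark counts removes only detector background, so all of this light would be converted into melanin.

That could be tolerable if melanin were much brighter than the background. Inside a packed granule it may dominate, but released melanin is diluted through the dish and has a very low fluorescence yield. DMEM alone contains roughly 1 µM riboflavin, a far more efficient emitter. The medium could therefore supply most or all of the signal above the cells. Three cultures would agree because they share that background, and a resemblance to the broad granule spectrum would be weak evidence of identity.

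Your figure will most likely overestimate released melanin, possibly many times over, and you could obtain a positive value with no release at all.

Measure cell-free complete medium incubated for the same two days, subtract its spectrum, and prepare the standards in that medium. Because cells also change the medium's composition, check any remaining signal independently, for example by pelleting pigment from cell-cleared supernatant, dissolving it in hot NaOH and reading absorbance near 405 nm against identically treated standards.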